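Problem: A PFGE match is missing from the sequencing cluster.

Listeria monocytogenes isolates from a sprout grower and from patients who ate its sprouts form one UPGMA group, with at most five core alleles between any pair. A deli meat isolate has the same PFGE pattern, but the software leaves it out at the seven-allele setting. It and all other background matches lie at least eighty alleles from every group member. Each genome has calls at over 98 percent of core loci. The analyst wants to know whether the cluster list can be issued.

Assessment: The software is behaving correctly, and the usual analysis is adequate. PFGE compares large restriction fragments, so genomes with many small sequence differences can share a pattern.

Cutoffs and UPGMA become unreliable when an unrelated isolate is about as close to outbreak members as they are to each other. That can happen when one lineage has reached unconnected producers. UPGMA assumes equal evolutionary rates and may attach the outsider before a divergent member, so such cases need to be judged by clade on a rooted neighbor-joining tree.

Here the group spans five alleles and the nearest outsider is at least eighty away. With a gap that wide, the choice of tree algorithm is very unlikely to affect membership. The nearly complete profiles also make missing calls an implausible explanation for the grouping.

Action: Complete the normal reporting procedure.

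1. Verify the sample identifiers, and check that the available sprout and environmental isolates are all in the comparison.

2. Record the typing scheme and calling settings, with missing loci ignored pairwise.

3. Keep the seven-allele threshold and the existing dendrogram. List the grower's isolates and linked patient isolates as the cluster, and leave out the deli meat isolate and other background matches.

4. State the largest internal distance and the smallest distance to an outsider, so that readers can see the separation.

5. Obtain the routine confirmation by whole-genome MLST or SNPs. For SNPs, use a closely related reference, preferably closed, remove dense variants (three or more within 1,000 bases), and build a bootstrapped maximum likelihood tree. Recheck counts without any outgroup.

6. Issue the list together with the exposure and traceback evidence, explaining that sequencing distinguishes the deli meat isolate despite its PFGE pattern.

Revisit the approach if a later isolate with no link to the grower lands within or near the cluster's own range of distances.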